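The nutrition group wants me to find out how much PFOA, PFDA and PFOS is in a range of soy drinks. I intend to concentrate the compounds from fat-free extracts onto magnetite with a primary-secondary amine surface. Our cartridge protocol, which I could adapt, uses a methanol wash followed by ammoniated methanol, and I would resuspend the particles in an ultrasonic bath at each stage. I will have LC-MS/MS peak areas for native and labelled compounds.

A rushed adaptation could report "not detected" for compounds that I had tipped into the waste. On these particles, loaded from defatted milk extract at pH 6, sonication in methanol or acetonitrile releases long-chain PFAS. Plain acetone elutes them too, with no base needed. Even a respectable corrected recovery could mislead me, because labelled standards added at the start compensate for losses.

I will make acetone my eluent. The behaviour is known for milk, so soy needs its own check. My starting recipe, with no fluoropolymers touching the samples, is as follows.

First, I add labelled standards to 2 g of drink, followed by 2 mL of water, 2 mL of acetonitrile with 0.1% formic acid, and 1 g of sodium chloride. After extracting and centrifuging, I hold the supernatant at −20 °C for an hour and filter off the fat. I dilute 1 mL twentyfold in water, set it to pH 6, and vortex it for 10 minutes with 20 mg of particles.

Once the magnet has gathered them, I draw off the liquid and sonicate them for 30 seconds in 2 mL of acetone. I separate that acetone from the particles, pass it through 0.22 µm nylon, dry it down, and take up the residue in 200 µL of methanol.

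Whether acetone strips nearly everything is unknown. My first run will therefore be a spiked drink and a blank, with labels withheld until the fractions have been collected. I will save the loading liquid, any rinse, the acetone and a subsequent ammoniated methanol eluate. Each gets compared with the spike, scaled to the portion of extract I loaded.

A large shortfall or unbound share must be traced before I continue. Any rinse or basic eluate carrying much PFAS gets analysed as well. Failing either, I will measure only the acetone and include blanks and spiked drink in each batch.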